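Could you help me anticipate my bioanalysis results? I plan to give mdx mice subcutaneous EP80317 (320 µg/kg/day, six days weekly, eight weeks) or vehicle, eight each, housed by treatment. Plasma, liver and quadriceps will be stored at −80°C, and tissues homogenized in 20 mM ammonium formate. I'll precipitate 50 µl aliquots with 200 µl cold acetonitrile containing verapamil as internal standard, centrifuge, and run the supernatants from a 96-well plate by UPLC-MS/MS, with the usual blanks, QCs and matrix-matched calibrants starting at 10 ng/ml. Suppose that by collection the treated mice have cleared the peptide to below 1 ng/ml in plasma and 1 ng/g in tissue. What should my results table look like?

Let's put the numbers side by side. Our lowest calibrant is 10 ng/ml, and plasma is more than tenfold below it. Homogenization widens the gap for tissue: at 1 g per 5 ml of homogenate, for example, our limit becomes 50 ng/g.

What might fail to cancel against the calibrants? Verapamil won't faithfully track a peptide's recovery or ion suppression, and dystrophic muscle may differ from our blank matrix. But we would need over tenfold more response in samples than in standards, which is implausible with matched matrices.

Could contamination bridge the gap? Housing by treatment limits transfer between groups, and our samples contain almost nothing to carry over. That leaves dosing residue or high standards. With clean dissection tools and clean blanks, including after the top calibrant, we have little reason to expect false positives.

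So our table should read "below the lower limit of quantification" for plasma, liver and quadriceps, with 0 of 8 quantifiable in both groups. We footnote the limits as 10 ng/ml for plasma and the dilution-corrected ng/g equivalent for tissues, and enter no zeros, means or group tests. That result describes collection time only and is fully compatible with exposure after each dose.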